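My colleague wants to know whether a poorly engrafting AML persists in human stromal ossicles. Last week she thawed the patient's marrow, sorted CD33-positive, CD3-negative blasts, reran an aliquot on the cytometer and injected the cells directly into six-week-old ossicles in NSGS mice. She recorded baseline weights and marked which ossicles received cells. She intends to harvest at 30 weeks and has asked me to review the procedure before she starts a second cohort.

Her procedure is suitable, and she can repeat it. Direct injection becomes a concern when unsorted leukocytes receive only a brief incubation with the anti-CD3 antibody OKT3. T cells placed in an ossicle or bone can then survive and cause graft-versus-host disease before a weak leukemia establishes, so such preparations should go intravenously. She sorted CD3-negative blasts, however, which physically removed the T cells. She has no reason to change route.

The second cohort should proceed as follows.

1. Allow the ossicles to develop for 4–8 weeks.
2. Sort the blasts as before, and confirm purity and viability. Save some input cells for sequencing.
3. Inject the same dose directly into the ossicles, recording which ones receive cells.
4. Follow weight and clinical signs regularly. About once a month, stain blood for human CD45, CD3, CD33, CD34 and CD14.
5. Call engraftment when human CD45-positive cells bearing CD33, CD34 or CD14 reach at least 1%. Score T cells separately, and increase welfare checks if human CD45-positive cells bearing CD3 reach 1%.
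6. Harvest at about 30 weeks, or sooner at a humane endpoint. Analyze every ossicle separately from mouse marrow. Weak grafts live mainly in ossicles, so a negative blood result does not establish failure.
7. Confirm the patient's mutations in sorted blasts, and compare variant allele frequencies between the input and replicate mice to see whether the clones were preserved.

Some samples fail by any route, so empty ossicles would not by themselves show a technical mistake. The evidence on delivery route and T-cell control is limited, and findings vary among laboratories. Her routine CD3 stain will let her verify that sorting is sufficient in her own hands.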